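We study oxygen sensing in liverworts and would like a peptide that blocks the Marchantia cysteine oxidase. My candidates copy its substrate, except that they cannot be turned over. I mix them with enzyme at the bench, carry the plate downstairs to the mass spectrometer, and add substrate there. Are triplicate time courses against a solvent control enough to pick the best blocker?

Your walk downstairs leaves the enzyme alone with a substrate mimic for minutes. That can accelerate Arabidopsis PCO4 several-fold and make a blocker seem stimulatory, a bias that neither replicates nor solvent wells remove. Your enzyme may differ, so check a few candidates. Carry them down already mixed with substrate and add that mixture to enzyme, running your present order alongside. Express each rate relative to its own solvent control. If your present order gives higher ratios, select blockers using combined addition. If the orders agree, either will serve.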